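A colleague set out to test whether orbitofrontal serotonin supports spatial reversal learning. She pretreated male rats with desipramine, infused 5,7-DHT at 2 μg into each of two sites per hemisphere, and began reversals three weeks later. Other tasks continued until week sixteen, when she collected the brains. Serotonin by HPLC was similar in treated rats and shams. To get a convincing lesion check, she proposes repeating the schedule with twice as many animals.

Put the additional rats into a separate verification cohort, with identical infusions and its own shams, and collect it in week three as reversals begin. Local infusion largely spares raphe cell bodies, and serotonin returns, probably through axonal regrowth. Orbitofrontal tissue that is about 80% depleted at three weeks can be normal by three months. Her result is therefore expected even after successful surgery, and doubling the groups would measure recovery more precisely.

Size the new cohort as 16 × (SD/difference)² + 1 per group, for 80% power at a two-sided alpha of 0.05. An illustrative SD of 30 percentage points and a deficit of 80 give four. She should use her own variance and allow for attrition.

Compare raw concentrations with shams, including noradrenaline, dopamine and neighboring cortex. Medial prefrontal serotonin can rise after these lesions, making it an unsafe baseline.

No original rat should be excluded for normal terminal serotonin. The new cohort validates the procedure, though not each earlier lesion. Evidence on timing is sparse, so claiming sustained depletion would require a later collection too.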